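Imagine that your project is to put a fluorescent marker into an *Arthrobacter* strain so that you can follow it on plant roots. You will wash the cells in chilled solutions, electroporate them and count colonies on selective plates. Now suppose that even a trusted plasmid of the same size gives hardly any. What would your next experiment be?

Most of you would chill everything harder, because ice feels like good technique. But in fresh *Nocardia cholesterolicum* NRRL 5767, ice-cold preparations give very few transformants, and cells washed at room temperature give many more. Those preparations have not been compared head to head, so other differences could account for some of the gain. And that is a different organism. For your *Arthrobacter*, it gives you a reason to run a comparison, and here is how.

First, grow one culture and split it equally. If you used two flasks, you could mistake a difference in growth stage for an effect of washing.

Second, wash one half ice-cold and the other at room temperature, with the same solutions and number of washes.

Third, resuspend them in equal volumes. Please don't match them by optical density, because clumps distort the reading.

Fourth, treat them identically from then on. They get the same final chilling, the same DNA, the same pulse and the same recovery. Pulse an aliquot of each without DNA, too, so that you can see what grows anyway.

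Fifth, count the colonies and check several by PCR. Then repeat the whole thing with independent cultures.

You will be tempted to favor the smoother tube. People who handle that *Nocardia* do find that it clumps less at room temperature, but blaming clumps for the low yield is still a guess. Temperature might change the envelope itself. Your comparison can tell you whether temperature matters, but it won't settle the reason, and it is worth doing even if you see no clumps.

What if both halves are poor? You haven't cleared temperature, since something else may be limiting both. Check your DNA, growth stage, pulse and selection. If room temperature consistently gives more confirmed transformants, switch. Otherwise, keep your cold washes.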